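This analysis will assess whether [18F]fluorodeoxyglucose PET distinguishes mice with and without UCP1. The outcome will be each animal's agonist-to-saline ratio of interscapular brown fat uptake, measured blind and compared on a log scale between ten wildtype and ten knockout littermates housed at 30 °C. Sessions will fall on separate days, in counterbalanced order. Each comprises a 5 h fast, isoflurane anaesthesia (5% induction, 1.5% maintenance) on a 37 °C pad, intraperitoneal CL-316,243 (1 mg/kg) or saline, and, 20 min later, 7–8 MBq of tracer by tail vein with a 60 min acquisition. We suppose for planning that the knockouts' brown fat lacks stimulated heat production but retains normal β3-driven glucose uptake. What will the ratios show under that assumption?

The straightforward expectation is that ratios will be well above one in both genotypes and similar between them. Fluorodeoxyglucose is carried into cells by glucose transporters and trapped after phosphorylation by hexokinase. The scan therefore reports glucose uptake, and a tissue that takes up glucose normally will accumulate tracer whether or not it produces heat.

This expectation could fail if the scanning conditions suppressed the response or affected the genotypes unequally. Isoflurane is the main candidate, since it dampens brown fat activation. However, CL-316,243 acts directly on adipocyte β3 receptors, bypassing the need for sympathetic outflow, and 1 mg/kg is a strong stimulus whose action spans the acquisition. Anaesthesia may reduce the size of the response, but both genotypes receive the same exposure, and it is unlikely to abolish it.

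Unequal saline values could also separate the ratios despite similar stimulated uptake. That would be a greater concern in cool housing, where knockout brown fat is under chronic sympathetic drive. Housing at 30 °C and scanning on a warm pad keep that drive low in both groups. Fasting is identical across sessions, and counterbalancing distributes any order effect evenly.

We will report the geometric mean ratio for each genotype and the knockout-to-wildtype ratio of those means, with its confidence interval. That interval will show how large a difference ten mice per group can exclude, since a non-significant test alone would not establish equivalence.

The straightforward expectation holds. Both groups should show clear agonist-stimulated uptake, with overlapping individual ratios and a genotype difference near zero on the log scale. Under the planning assumption, this PET measure will not distinguish mice with UCP1 from those without it, despite the knockouts' loss of stimulated heat production.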